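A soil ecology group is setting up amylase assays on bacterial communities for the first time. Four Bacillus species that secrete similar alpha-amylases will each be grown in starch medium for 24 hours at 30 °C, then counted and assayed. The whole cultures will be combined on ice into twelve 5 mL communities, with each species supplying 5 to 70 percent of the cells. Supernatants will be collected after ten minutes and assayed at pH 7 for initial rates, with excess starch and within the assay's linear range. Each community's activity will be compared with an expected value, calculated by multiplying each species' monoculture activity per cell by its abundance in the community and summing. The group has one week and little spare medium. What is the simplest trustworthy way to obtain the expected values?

What am I actually predicting? Amylase is secreted, so a community's activity comes from enzyme that accumulated during monoculture growth. Would a per-cell value then mislead me? It would if washed cells were mixed, because the enzyme would be left behind. Here whole cultures are combined, so each species brings its enzyme in proportion to its cells.

Could mixing change the amount of enzyme? Ten minutes on ice allows negligible growth or new secretion. Bacillus proteases could attack another species' amylase, but such brief, cold exposure makes substantial loss unlikely.

Could the enzymes behave differently together than alone? The spent media may differ in acidity and leftover starch, but the assay runs at pH 7 with excess substrate. Sugars carried over affect the starting signal rather than the initial slope. Within the linear range, the rates should add.

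What if chains or spores make one species hard to count? That would distort its reported share of cells. However, if I use the same count for activity per cell and for cells added, the error cancels: activity per mL divided by cells per mL, multiplied by cells per mL and volume added, is just activity per mL times volume added.

Do I need additional cultures at each abundance, then? No, because every community is assembled from the same four cultures after growth has finished.

I would use the planned calculation. Hold an aliquot of each parent culture on ice alongside the communities, collect its supernatant after the same ten minutes, and assay it in replicate in the same run. Multiply each activity per cell by the number of those cells added, sum, and divide by 5 mL for expected activity per mL. I am confident in this baseline and expect the twelve communities to match it within pipetting and assay error.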